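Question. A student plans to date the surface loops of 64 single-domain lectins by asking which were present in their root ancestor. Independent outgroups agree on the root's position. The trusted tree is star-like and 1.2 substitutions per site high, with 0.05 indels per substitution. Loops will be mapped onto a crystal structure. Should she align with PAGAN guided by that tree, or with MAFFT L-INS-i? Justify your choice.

Model answer. Misrooting would ordinarily be the chief threat to telling gains from losses, but the outgroups agree.

The first option presumes that a method told the truth will be more accurate wherever one looks. For heuristic methods this doesn't follow, because a change that raises accuracy at most points can lower it at the point under study.

Here every conclusion depends on which residues are assigned to the root. Most aligners already assign it too many. Underalignment appears worse than overalignment, probably because separated homologous residues are counted as additional ancestral positions. The likely mistake is thus to call a young loop ancient, and its absence elsewhere a deletion.

She should choose MAFFT L-INS-i, run with `--localpair --maxiterate 1000`. In divergent, indel-rich families of this shape, it recovers the deepest ancestors better than phylogeny-aware aligners do. Moreover, the correct guide tree actually worsens PAGAN near the root, although it helps at most other nodes. This behaviour is unexplained and rests on simulated data.

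She should also align with PRANK, which the trusted guide tree helps throughout. After reconstructing from both untrimmed alignments on the trusted tree, with likelihood-based indel inference, she should leave undated any loop that appears in only one of the two roots.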